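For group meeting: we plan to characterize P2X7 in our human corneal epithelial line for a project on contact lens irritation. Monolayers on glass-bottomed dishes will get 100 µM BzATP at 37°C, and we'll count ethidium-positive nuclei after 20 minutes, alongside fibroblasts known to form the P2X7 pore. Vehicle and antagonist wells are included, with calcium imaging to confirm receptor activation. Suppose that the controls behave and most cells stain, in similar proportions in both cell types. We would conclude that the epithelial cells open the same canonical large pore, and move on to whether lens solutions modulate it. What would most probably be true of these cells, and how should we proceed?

If vehicle wells stay dark and the antagonist blocks staining, then general membrane damage and BzATP acting at other receptors become unlikely explanations. The calcium response would also support functional P2X7, though calcium entry doesn't establish a large pore.

The harder step is equating the two cell types. Counting positive nuclei works well for separating cells that flood with dye from cells that exclude it. But ethidium is a fairly small, singly charged dye that accumulates on nucleic acids, so over 20 minutes even a slow trickle can push a nucleus past threshold. Once most cells are positive in both cultures, the count has saturated, and very different permeabilities would give the same result.

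Is there a reason to expect such a difference here? The canonical pore was characterized largely in immune cells and cells expressing the full-length receptor, and it depends on the receptor's C-terminal tail and membrane environment. Human epithelia, including corneal epithelium, can express truncated P2X7 splice variants alongside the full-length form. Depending on the mixture, calcium signalling can persist while dye permeability and cell killing are much reduced. Your fibroblasts show that the assay detects a pore, but not that it distinguishes one from weak uptake.

I'd therefore expect your cells to have functional P2X7 with considerably less permeability than the fibroblasts, despite the matching counts. I hold that as more likely than not, and I'm much surer that the endpoint alone cannot establish equivalence.

Before moving to lens solutions, record ethidium fluorescence continuously in both cell types and compare initial uptake rates, normalized to permeabilized cells. Then repeat that with a larger, doubly charged dye such as TO-PRO-3. Comparable, antagonist-sensitive rates for both dyes would justify calling it the canonical pore. Slow ethidium entry with little uptake of the larger dye would make calcium signalling the better readout for your irritation work.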